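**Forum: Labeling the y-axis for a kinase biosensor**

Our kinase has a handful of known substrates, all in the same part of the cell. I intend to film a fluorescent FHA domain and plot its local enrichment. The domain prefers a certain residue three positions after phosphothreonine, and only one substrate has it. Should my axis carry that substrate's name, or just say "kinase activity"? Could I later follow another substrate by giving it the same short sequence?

**Best answer**

Let phosphosite mutants choose the label, because the +3 residue is only a clue.

In pneumococcus, the OdhI FHA sensor depends on a single substrate, DivIVA. Exchanging the DivIVA and MacP motifs weakens recruitment by DivIVA without producing any detectable recruitment by MacP, even though MacP is phosphorylated. Residues outside the motif contribute to recruitment too. Whether they explain the failed swap is unsettled, since DivIVA may simply offer the most abundant or accessible phosphothreonine. In your system, assume neither a motif-defined target nor a general kinase readout.

The following assignment works whatever causes the preference, and the first three steps matter most.

1. For each candidate, make a separate mutant with its phosphoacceptor threonines changed to alanine.
2. Run an anti-phosphothreonine blot to confirm that the other substrates remain phosphorylated.
3. Image every mutant alongside wild type and quantify localized signal. Removing a dominant site should erase most or all of it, while removing the others should change little. That identifies the required phosphosite, although a partner could mediate the recruitment.
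4. To look for additional contacts, model the domain with each phosphorylated substrate in AlphaFold3 and inspect interfaces outside the peptide. Docking confidence alone does not identify the target.
5. Mutate a predicted contact on the substrate, on the sensor and on both. Quantify recruitment, blot for phosphorylation and sensor expression, and look for aggregates, which make sensor mutants hard to interpret.

For your later plan, image each motif chimera with the other substrate non-phosphorylatable, and confirm chimera phosphorylation by blot. Use motif editing if recruitment follows the motif. Otherwise, the first thing to try, still untested, is transferring the second surface along with the motif in cells lacking the original site. That would probably fail if abundance or accessibility drives the preference.

For now, build the alanine panel and label the axis as recruitment dependent on the site whose removal erases the signal.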